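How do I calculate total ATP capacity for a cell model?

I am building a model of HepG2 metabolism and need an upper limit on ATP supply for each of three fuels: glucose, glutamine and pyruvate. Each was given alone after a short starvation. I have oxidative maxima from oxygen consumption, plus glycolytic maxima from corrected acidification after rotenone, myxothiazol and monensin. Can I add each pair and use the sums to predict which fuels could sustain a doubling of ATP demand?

Simply adding them could credit your sugar-free cells with ATP they cannot make. After those drugs, an unexplained acid signal can persist without sugar, at around a sixth of the glucose value. It could make up something like a quarter of a sugar-free total, enough to change your prediction. Correcting for respiratory CO₂ cannot remove it, because respiration has already stopped.

Those proportions are not established across cell types, so use your own wells. Confirm that all three groups had matching starvation, injections and timing. Call the glycolytic result with glucose G, and each sugar-free result B. Report B/G and label B as apparent capacity.

Then run the model twice, calculating limits within each independent experiment. With O as each fuel's oxidative maximum, use O + G and O + G − B for glucose. For the other fuels, use O + B and O alone. Keep pre-drug rates unchanged.

Trust predictions on which both runs agree. Subtraction is only a sensitivity test, so if a fuel meets the doubled demand only when B is counted, report that prediction as unresolved.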